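A lactate kit can fade the IgG probe in single-cell droplets

When an Alexa Fluor 647 (A647) IgG probe is combined with an enzymatic lactate kit, fluorescence fades throughout many droplets holding live mouse B cells. Depending on immunization and timing, expect roughly 10–60% of occupied droplets to lose over a tenth of their signal within an hour, making their IgG secretion unmeasurable. Empty droplets and cells without kit stay stable, so those controls miss the problem. Take population IgG results from a parallel kit-free run.

Discarding faded droplets biases the sample toward lower lactate release. The remaining secretors also tend to include a larger share of very high IgG producers than a kit-free run does. That comparison is not like-for-like, because the kit itself could alter secretion or the detection of weak secretors.

Oxidation is the likely reason for fading. Cellular NADPH oxidase is one possible source, and the kit's own reaction with secreted material is another, so do not treat fading as a measure of oxidase activity.

Anyone combining these assays should image their probe with cells plus kit, cells without kit, and kit plus added lactate without cells, including their most activated samples. If only cells plus kit fade, follow the steps below; if the cell-free mix also fades, first try another dye or kit and retest on live cells.

1. Image about every ten minutes, using empty droplets as photobleaching controls.
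2. Track whole-droplet intensity, I, because the bead-to-droplet ratio can conceal dye loss.
3. Calculate loss (%) = 100 × (first I − lowest subsequent I) / first I.
4. Flag losses above the median plus three standard deviations of occupied, kit-free droplets. Expect a cutoff near 10%, but derive your own.
5. Inspect flagged droplets for tracking errors, and report the flagged fraction for every condition.

N-acetylcysteine, at 10 mM during staining and 20 mM in the cell suspension, is an optional diagnostic. With kit present, expect antibody-bound A647 to fade without this scavenger and free A647 to stay bright with it. This is not like-for-like, since the dye's form could be responsible, so keep your probe identical on both sides. The scavenger may disturb cells and lactate chemistry, so omit it from measurement runs.

This fading occurs with the Sigma MAK064 kit in splenic B cells from BALB/c and B1-8hi mice. Check before relying on other dyes, kits, cell types or species. The IgG assay alone remains usable, as does a combination that passes the live-cell check.

By default, score fading before calculating secretion, keep flagged cells in the lactate analysis, record their IgG as unmeasurable rather than zero, and take population IgG from the kit-free run.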